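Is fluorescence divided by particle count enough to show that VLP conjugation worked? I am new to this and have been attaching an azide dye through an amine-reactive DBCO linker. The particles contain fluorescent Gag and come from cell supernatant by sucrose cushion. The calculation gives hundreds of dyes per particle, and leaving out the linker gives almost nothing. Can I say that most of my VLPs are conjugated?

Not yet. Your control shows that attachment needs the linker, but it cannot say which particles reacted. Cells also shed extracellular vesicles, and these can monopolise the label even when VLPs outnumber them. Assuming equal reactivity can inflate the detectably labelled VLP fraction roughly twentyfold. How widely this holds across cell lines is unknown, so check yours.

Ask whether vesicles could supply your whole average, M, after control subtraction. Their fraction, f, is one minus the ratio of Gag-fluorescent to scattering counts. Grow mock-transfected cells on the same schedule, label their vesicles identically at the vesicle concentration in your sample, and measure dyes per vesicle, E. Taking these as a fair substitute, the amount left for each VLP is (M − fE)/(1 − f). A value within replicate error of zero gives no evidence of VLP conjugation.

To claim "most", you need two-colour images in which most Gag spots have dye within about 200 nm. State your detection limit, because single-molecule imaging may reveal weak labelling that a confocal misses.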